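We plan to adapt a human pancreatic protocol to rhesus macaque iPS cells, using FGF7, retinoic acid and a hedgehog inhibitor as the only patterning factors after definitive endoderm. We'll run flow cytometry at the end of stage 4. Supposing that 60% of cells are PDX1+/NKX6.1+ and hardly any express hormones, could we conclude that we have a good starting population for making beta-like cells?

Not yet, because you would be scoring the cells before they face the task you care about. Anything that looks normal now but fails later gets counted as a success. Bacterial geneticists meet this when they mutate essential genes and sequence too soon. Doomed mutants are still present, probably living on spare enzyme capacity, so their mutations seem tolerated.

Your early score is double-positivity, and the task ahead is endocrine differentiation. Your recipe also has no BMP inhibitor. In human cultures made that way, the double-positive cells themselves can express intestinal genes, possibly through posterior patterning, and give almost no C-peptide. A scarcity of premature endocrine cells offers no reassurance. For macaque cells this is only a suspicion, but 60% could greatly overstate what is usable.

Add CDX2 to the panel, with antibodies validated for macaque, and divide triple-positive cells by all PDX1+/NKX6.1+ cells. If that share is high, try 50 ng/mL Noggin throughout stages 2–4. Don't stop at a lower share, since in human cells LDN193189 during stage 2 alone also reduces CDX2 without improving endocrine output. Put the original and modified cultures through the same induction, and base your conclusion on C-peptide+/NKX6.1+ yield.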